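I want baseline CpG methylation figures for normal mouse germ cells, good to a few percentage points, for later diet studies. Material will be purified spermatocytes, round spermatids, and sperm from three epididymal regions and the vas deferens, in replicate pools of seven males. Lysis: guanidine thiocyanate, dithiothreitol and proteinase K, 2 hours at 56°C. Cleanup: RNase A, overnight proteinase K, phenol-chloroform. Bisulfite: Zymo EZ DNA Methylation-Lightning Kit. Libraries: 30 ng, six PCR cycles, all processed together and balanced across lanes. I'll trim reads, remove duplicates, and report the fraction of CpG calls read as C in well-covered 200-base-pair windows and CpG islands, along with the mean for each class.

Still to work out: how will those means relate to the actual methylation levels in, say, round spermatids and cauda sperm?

I'll follow the DNA from the cells onward. Protamine-packed sperm DNA could be left behind during extraction, letting contaminating somatic DNA count disproportionately. But guanidine, dithiothreitol and two proteinase K digestions should release it well. Even 5% somatic DNA differing by ten points would move a mean only half a point, although individual germline-specific regions would be more sensitive.

At conversion, any unmethylated cytosine that escapes will read as methylated. With clean, deproteinised DNA, I expect this kit to convert roughly 99.5%. That adds about half a point to an unmethylated island and a tenth of a point to a region at 80%. A three-point error would need at least 3% failure, which is unlikely and would show up in an unmethylated lambda spike-in. Hydroxymethylcytosine also reads as C, but it is too scarce in these cells to matter much.

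Next, bisulfite breaks DNA, and recovery and PCR can favour methylated molecules. Six cycles from 30 ng with duplicate removal limits the amplification part, and I would expect a residual bias of roughly a point or a few. Trimming deals with artefacts at read ends. The coverage filter then leaves out many repeats, so my means describe the mappable windows and islands retained.

I expect the means to match actual methylation in those regions to within a few percentage points in both round spermatids and cauda sperm. The two should look similar, with ordinary windows at roughly 75–85% and most islands below 10%. The plan should give a sound baseline for the diet studies.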